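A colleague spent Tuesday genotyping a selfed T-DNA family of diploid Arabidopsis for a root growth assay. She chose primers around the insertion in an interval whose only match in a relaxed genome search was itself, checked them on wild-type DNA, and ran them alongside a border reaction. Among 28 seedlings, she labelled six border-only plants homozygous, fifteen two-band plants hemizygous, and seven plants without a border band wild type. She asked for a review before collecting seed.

A quick reading would mislabel homozygotes as hemizygotes if the genomic primers could fall back on a related locus once both target copies were interrupted. That requires a homeolog or close paralog. Her search shows that this interval has neither, so its band can be taken as evidence of an intact allele. The six border-only seedlings also show that the band disappears when it should. Her labels stand without further sequencing, and she can collect seed from those six for the root assay.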